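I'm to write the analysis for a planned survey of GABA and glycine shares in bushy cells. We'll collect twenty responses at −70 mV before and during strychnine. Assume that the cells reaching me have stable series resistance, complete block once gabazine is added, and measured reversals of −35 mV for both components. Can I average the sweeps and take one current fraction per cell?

Deteriorating access would be the usual objection to a before-and-after design, but series resistance is stable.

I do notice that two responses are compared at one setting, which is unfair whenever their working ranges differ. Plant-softening enzymes with different pH preferences get ranked wrongly in a common buffer for that reason. The synaptic version needs unequal reversals. GABA-A and glycine currents can reverse 10–15 mV apart, as far as about 30 mV below calculated chloride reversal, leaving one nearly invisible. Labs differ on this, so it needs checking, and a gap calls for slopes from each cell's current-voltage curves.

My cells come with that check made. Both components have the same measured 35 mV driving force, which cancels. I'll average each set of twenty, divide the strychnine response by the control, and report that as the cell's GABA share.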